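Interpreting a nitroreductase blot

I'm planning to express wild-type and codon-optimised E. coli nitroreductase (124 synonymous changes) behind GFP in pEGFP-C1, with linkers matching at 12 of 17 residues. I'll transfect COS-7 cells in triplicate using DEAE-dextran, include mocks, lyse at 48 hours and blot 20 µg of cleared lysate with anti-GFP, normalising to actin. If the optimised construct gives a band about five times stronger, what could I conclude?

Let's start with what this comparison relies on. GFP fusion blots work best for soluble proteins that carry the same epitope and extract equally. Nitroreductase is a small, soluble bacterial flavoprotein, and synonymous changes preserve its sequence, so we should have those properties. Unequal losses to the pellet are possible, but explaining the whole gap would mean losing at least 80% of the wild-type fusion. That seems unlikely, and blotting the pellet would check it.

Could the tag or linker be responsible? Both constructs share the promoter, start context and GFP, so initiation and detection should match. The five differing linker residues are internal, and would need to create something like a strong degradation signal or cleavage site to cause a fivefold change. Ordinary cloning linkers rarely do that, and cleavage would probably leave a free GFP band.

Actin doesn't report transfection efficiency, but near-identical plasmids of comparable quality should enter and replicate in COS-7 similarly. We would expect differences well short of fivefold.

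So, with a consistent, unsaturated band at roughly 52 kDa that is absent from mocks, we can conclude that the optimised construct yields about five times more soluble fusion protein, most likely because of the recoding. We can't distinguish better translation from improved mRNA processing or stability, and enzyme activity needs its own assay.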